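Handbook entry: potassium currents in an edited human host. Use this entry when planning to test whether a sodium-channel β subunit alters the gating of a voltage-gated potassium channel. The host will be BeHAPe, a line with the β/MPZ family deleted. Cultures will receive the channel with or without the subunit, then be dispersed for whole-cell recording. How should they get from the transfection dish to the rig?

1. Begin over a week early. Grow BeHAPe cells to confluence in IMDM with 10% fetal calf serum and keep them another week. Filter their medium at 0.22 µm and hold it at 4 °C.

2. Wash, resuspend and replate in this conditioned medium. This step matters most, because the cells stay smooth in it, while ordinary resuspension in fresh medium leaves them blebbed and unfit for patching.

3. Treat both groups alike. Blebbing can persist with the subunit restored, and our bet is that the weakness comes from an off-target edit.

4. Disperse softly, since we suspect that pipetting shear also raises blebs. A reasonable first try is to lift with Versene a day after transfection, wash and resuspend, pass through 10 µm nylon mesh, and record 12–24 hours after plating.

5. Look at the membranes before patching, as blebs make sealing difficult. Aim to finish each dish within 30 minutes in bath.

6. Expect a modest yield even with this care, and book several recording days for each group.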